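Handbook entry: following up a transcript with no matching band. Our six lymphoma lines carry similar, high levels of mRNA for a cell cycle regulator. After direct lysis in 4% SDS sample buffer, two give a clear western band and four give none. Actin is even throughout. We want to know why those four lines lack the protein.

Blank lanes can arise when SDS recovers only part of a scarce protein. Actin cannot reveal that loss.

1. Divide each culture, including a positive line, into equal pellets, so only extraction differs.
2. Lyse in sample buffer with or without 300 mM NaCl, because salt can uncover weak expression.
3. Process identically and blot equal cell equivalents together. Evidence is limited to RGC-32, so your target needs this check.
4. Adopt salt if it reproducibly helps. Otherwise, report "undetectable under these conditions."
5. Only then study synthesis or degradation, since changes below detection are invisible.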